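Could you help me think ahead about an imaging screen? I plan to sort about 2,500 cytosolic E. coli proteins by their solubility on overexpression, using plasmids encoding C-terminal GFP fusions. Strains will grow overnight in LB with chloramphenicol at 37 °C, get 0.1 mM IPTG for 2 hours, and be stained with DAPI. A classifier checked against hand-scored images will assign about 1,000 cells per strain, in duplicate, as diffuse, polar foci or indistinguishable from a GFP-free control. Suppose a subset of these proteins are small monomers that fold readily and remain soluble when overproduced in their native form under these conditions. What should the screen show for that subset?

I find it easiest to follow one of these proteins from plasmid to classifier. It first has to be made, and a fusion that is barely expressed would look like the GFP-free control however soluble it was. Cells left in spent overnight medium induce less strongly, so I would add the IPTG after dilution into fresh LB. Still, these proteins can be overproduced under these conditions, and even modest plasmid expression should exceed autofluorescence.

The partner leaves the ribosome first, followed by GFP, and the chain can then fold, aggregate or be degraded. Here I wonder whether the tag changes the outcome, since I am really observing the fusion. GFP adds about 27 kDa, can obstruct a buried C-terminus, and in some variants dimerises weakly. To overturn the prediction, though, it would have to destabilise a large share of these proteins. A small, readily folding partner is the favourable case, because it leaves little misfolded material to drag GFP down. Tag-driven clustering also mainly affects oligomeric partners, which can crosslink into networks, whereas monomers would form dimers at most. I expect only scattered exceptions.

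Next, the chromophore must mature. Some recently made molecules will still be dark, but two hours with aeration should leave ample fluorescent protein with common GFP variants. Proteolysis could release free GFP, which would also be diffuse and so would not change this subset's classification. The soluble fusion then spreads through the cytoplasm, being too small for strong exclusion from the nucleoid. DAPI is read in a separate channel, and the classifier receives a filled cell outline.

I expect this subset to be scored predominantly as diffuse, with most cells in both duplicates showing even cytoplasmic fluorescence above the control. A few strains may be dark or show polar foci for construct-specific reasons, and I would check those untagged before calling the native protein insoluble.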